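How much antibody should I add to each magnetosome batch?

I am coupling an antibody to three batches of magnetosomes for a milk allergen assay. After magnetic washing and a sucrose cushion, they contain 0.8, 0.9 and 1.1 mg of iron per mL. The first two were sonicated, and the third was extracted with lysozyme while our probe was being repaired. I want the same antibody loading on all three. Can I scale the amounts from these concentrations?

You can do that only after showing that the iron belongs to released particles. Bacteria that escaped lysis follow the magnet and can pass through 60% sucrose. Their crystals are inaccessible to your antibody, and about 55–75% of their iron may not be magnetite at all. Your third batch could look richest while offering the least magnetosome surface.

Stain saved samples from before and after lysis with a permeant DNA dye, and count the fraction of cells left intact, u. The iron reading is inflated by a factor of 1 + k × u / [f × (1 − u)]. Try 0.25–0.45 for f, the fraction of cell iron in magnetite, and 0–1 for k, the recovery of cells relative to particles. If a tenth remained intact and both were recovered equally, you would add roughly 25–45% too much antibody.

This is an unvalidated estimate, so clean up the stocks instead of dividing by it. Survey many electron microscope fields at low magnification, then sonicate and repurify any batch containing cells. A larger iron drop than in a wash-only control, with the cells gone, supports the diagnosis. Scale your antibody to the new readings.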